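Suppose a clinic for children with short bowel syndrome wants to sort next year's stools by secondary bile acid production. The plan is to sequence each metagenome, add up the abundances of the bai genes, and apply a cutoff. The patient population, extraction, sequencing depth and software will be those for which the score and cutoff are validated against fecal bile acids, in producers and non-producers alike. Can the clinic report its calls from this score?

A score like this comes from breaking stool DNA into fragments, sequencing them, and counting the reads that resemble reference bai genes. It measures sequence matches, so its connection to chemistry has to be established separately.

That matters in children with short bowel syndrome. Read searches find baiA, baiB, baiCD, baiF and baiH in nearly all their stools, even when secondary bile acids are almost absent. If you handed me an unchecked score, I would ask you to separate the genes, compare each with measured bile acids, and try baiE first as the deciding marker.

But look at what this clinic has. Its score is validated against the bile acids themselves, in the same population and with the same pipeline. That validation includes non-producers, the very samples that a misleading score would get wrong. Whatever contributes reads to the individual genes, the total and its cutoff make the distinction the clinic needs.

So there is no reason to change markers. Add up the abundances, apply the established cutoff, and report the calls.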